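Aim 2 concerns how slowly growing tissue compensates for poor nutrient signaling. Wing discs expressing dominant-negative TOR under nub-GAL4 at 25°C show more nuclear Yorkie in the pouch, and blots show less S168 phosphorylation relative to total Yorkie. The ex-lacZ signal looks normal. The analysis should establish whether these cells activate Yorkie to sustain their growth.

Activation will be judged by target transcription. Under TOR inhibition, Yorkie can become more nuclear and less phosphorylated while binding its targets less, so our observations are compatible with reduced activity.

We will measure fj-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter, with yki knockdown confirming that each can fall. We will repeat ex-lacZ at 29°C with matched controls, because it can miss TOR inhibition at 25°C.

If transcription and localization disagree, we will perform Yorkie chromatin immunoprecipitation on 150–200 discs per genotype, with IgG, unrelated-locus and yki-knockdown controls. To obtain enough tissue, we will induce inhibition throughout grown discs 8–10 hours before dissection. Normal diap1 enrichment is only two- to threefold, and strong inhibition may remove nearly half of the occupancy.

Falling reporters, ideally with reduced binding and steady unrelated genes, will be scored as reduced activity despite nuclear accumulation. Evidence for this accumulation is thin and confined to the pouch, so we will not extend our conclusion to other tissues.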